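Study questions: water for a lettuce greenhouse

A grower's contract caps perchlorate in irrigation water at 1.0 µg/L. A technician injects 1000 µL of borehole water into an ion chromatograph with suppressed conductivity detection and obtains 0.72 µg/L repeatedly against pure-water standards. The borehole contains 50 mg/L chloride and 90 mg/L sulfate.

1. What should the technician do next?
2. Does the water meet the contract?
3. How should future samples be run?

Answer 1. Measure recovery at the contract limit by adding 1.0 µg/L perchlorate to a perchlorate-free water with similar anions. Using the same injection volume, divide its peak area by that of a 1.0 µg/L pure-water standard. This matters because the major anions leave a tail that distorts the small perchlorate peak, often hiding roughly a third to a half of it. Evidence from different laboratories is inconsistent, so the local figure is the one to trust.

Answer 2. Compliance has not been shown, because repeatability says nothing about this loss. The estimated concentration is 0.72 divided by recovery. If recovery were 0.60, that would be 1.2 µg/L, a probable exceedance to be settled by mass spectrometry or matrix-matched standards.

Answer 3. The technician should try smaller injections, which lose less, and adopt one that recovers 85–115% while still quantifying the limit. Failing that, barium/silver/hydrogen-form cartridges can strip the interfering anions, with blanks and low spikes treated alongside. High spikes alone would flatter the method, since recovery improves with concentration.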